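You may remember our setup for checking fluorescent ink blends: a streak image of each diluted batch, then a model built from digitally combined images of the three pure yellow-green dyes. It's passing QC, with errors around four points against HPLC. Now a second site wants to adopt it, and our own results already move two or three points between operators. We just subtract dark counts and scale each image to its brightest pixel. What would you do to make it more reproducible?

I'd first replace brightest-pixel scaling. One pixel is noisy, and its height changes with focus, slit width and jitter. Scaling to total counts in a fixed wavelength and time window is steadier, but still lets the model read small spectral distortions as composition. If your dyes' lifetimes differ clearly, also try dropping dim wavelength channels with one fixed mask and scaling each remaining decay to its own smoothed peak height, so the model relies on lifetimes. Either way, combine the pure images at their true brightness per unit concentration, normalise afterwards, and retrain.

Then I'd tighten these, in order:

- Align time zero on the rising edge, calibrate wavelength with a line lamp, and apply flat-field and spectral response corrections. Add small shifts, blur and noise to the training images to cover what remains.
- Dilute by weight to a peak absorbance below about 0.05, since reabsorption distorts the blue edge. Fix solvent, temperature and pH, especially for fluorescein-type dyes.
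- Lock the slit, gain, sweep range and count target, and use magic-angle polarisation.
- Run a solvent blank and a control blend every session.

To find the main culprit, reprocess existing images each way and keep the scaling that does best on operator spread and HPLC agreement. Then have three operators each measure a shared dilution and their own, in triplicate. Disagreement on the shared sample points to acquisition, while extra spread on their own points to preparation.

Have the second site record its own pure references and retrain with your script, then compare about ten blind blends against HPLC, with limits agreed beforehand. If a consistent bias remains, correct it using a separate set of weighed blends.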